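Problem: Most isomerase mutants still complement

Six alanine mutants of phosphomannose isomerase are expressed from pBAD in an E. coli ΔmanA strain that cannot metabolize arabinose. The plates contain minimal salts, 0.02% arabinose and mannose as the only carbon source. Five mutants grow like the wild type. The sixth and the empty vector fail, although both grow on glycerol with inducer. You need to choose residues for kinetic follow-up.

Rejecting these plates because they contain inducer would discard a sound result. Overexpression disguises crippled enzymes when growth requires only a trace of product, as with biotin, and such tests should be scored at minimal expression. Here the cells' carbon supply must pass through the isomerase, so slight residual activity cannot give normal growth. Keep the arabinose and read the plates as they stand. The five growers probably retain their catalytic residues. Purify the sixth mutant, check that it folds, and compare its kinetics with the wild type.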